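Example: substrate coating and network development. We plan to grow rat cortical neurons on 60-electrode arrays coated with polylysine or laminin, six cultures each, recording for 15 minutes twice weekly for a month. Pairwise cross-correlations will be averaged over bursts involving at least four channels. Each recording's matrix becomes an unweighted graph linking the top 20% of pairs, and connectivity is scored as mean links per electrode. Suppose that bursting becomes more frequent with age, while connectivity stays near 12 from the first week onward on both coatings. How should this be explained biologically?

Before reaching for biology, work out what your score can vary with. Sixty electrodes give 1,770 pairs, and keeping the top 20% leaves 354 links. Each link touches two electrodes, so the mean is 708 divided by 60, or 11.8 links per electrode. You would get that from a young culture, a mature one or pure noise.

Proportional thresholding is designed for comparing the arrangement of links between networks, as in brain imaging, while deliberately holding their density equal. It relies on density being a nuisance variable. In your developing cultures, density is the very thing you want to measure.

You might worry that the arbitrary cutoff merely distorts the age trend, but its effect is total. Choosing 10% or 30% would just move the flat line to 5.9 or 17.7. Only changes in the number of included electrodes, or tied values, could shift it.

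The plateau near 12 therefore needs no biological explanation, and it is not evidence of homeostasis, early completion of wiring or equivalence between coatings. The increase in bursting is a real observation, consistent with synaptic maturation, although it does not by itself show more connections. Reanalyse the same recordings using the unthresholded correlation strengths, or count pairs that exceed a significance threshold from jittered spike trains that preserve each electrode's firing rate and burst envelope. Match the number of bursts analysed across ages, so that more data does not masquerade as more links. Whether connectivity changes with age or coating remains open until then.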